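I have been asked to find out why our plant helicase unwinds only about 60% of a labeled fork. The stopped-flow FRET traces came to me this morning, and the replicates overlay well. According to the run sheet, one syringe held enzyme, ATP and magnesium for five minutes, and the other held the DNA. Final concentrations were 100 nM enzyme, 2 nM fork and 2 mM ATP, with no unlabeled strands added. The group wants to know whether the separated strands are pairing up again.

My first thought is how the reaction was started. When a helicase waits on DNA and receives ATP last, its plateau can be about half what preincubation with ATP would give. But this enzyme already had five minutes with ATP and magnesium before meeting the fork, so that explanation does not apply.

I will go ahead with the ordinary reannealing check. I will mix the separated strands at assay concentrations without enzyme and follow their pairing, then titrate an unlabeled capture strand into the reaction, remembering that it may also trap helicase.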